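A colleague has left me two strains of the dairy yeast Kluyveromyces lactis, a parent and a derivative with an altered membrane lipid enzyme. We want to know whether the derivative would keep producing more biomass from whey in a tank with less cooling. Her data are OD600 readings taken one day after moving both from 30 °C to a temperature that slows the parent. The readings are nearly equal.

One warm day can't settle this, because better heat tolerance may take a couple of days to become measurable. I'll keep five independent cultures of each strain at the warm temperature for about seven daily transfers, noting each 24-hour OD600 before diluting to 0.1 in fresh medium. The volume to carry over is 0.1 × final volume / measured OD600. I'll compare densities only after both strains have plateaued from one transfer to the next. The limited evidence for a delay comes from baker's yeast, so my own plot must show when this species gets there.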